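Dear colleague,

How can a bacterium test positive for a plasmid it never received? The Bacillus strain WB800 has old vector DNA in its chromosome, omitted from its usual genotype, so PCR for a plasmid backbone can announce success in untransformed cells. Building a useful strain leaves changes that its name doesn't disclose. That brings me to your project.

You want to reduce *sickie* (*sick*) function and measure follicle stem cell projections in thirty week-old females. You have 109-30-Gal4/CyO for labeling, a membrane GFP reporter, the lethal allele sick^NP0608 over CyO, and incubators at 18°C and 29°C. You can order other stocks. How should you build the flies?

Your driver is also an engineered strain, and whatever its construction altered will enter every cross. In Bacillus the surprise is extra DNA, which a better assay can get around. Yours is a damaged gene, and calls for a different genotype. 109-30-Gal4 is inserted in *sick* and fails to complement sick^NP0608. Crossing your balanced stocks would give essentially no straight-winged adults where you would expect a third.

Regard the driver as a *sick* mutant, and order UAS-*sick* RNAi and temperature-sensitive Gal80. Combine these with the driver and reporter, raise the flies at 18°C, and shift adults to 29°C. Put the same driver in your controls, so that they share its impaired copy.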